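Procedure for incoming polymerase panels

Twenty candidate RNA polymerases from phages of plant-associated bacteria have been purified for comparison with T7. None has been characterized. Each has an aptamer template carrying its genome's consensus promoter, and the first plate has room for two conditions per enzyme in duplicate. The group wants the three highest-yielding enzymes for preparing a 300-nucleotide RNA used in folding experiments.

1. Make the two conditions pH 6.5 and pH 7.5, both at 37 °C, and include T7 and blanks. Standard T7 buffer can make an acid-preferring polymerase appear around two to six times less productive, and pH 7.0 may recover little of the difference. Nobody yet knows how common such enzymes are, so test the whole panel.
2. Buffer with 40 mM MES and HEPES, respectively, because Tris is ineffective at 6.5. Confirm pH in warmed mixes containing nucleotides and magnesium.
3. Transfer aliquots into a common neutral dye buffer for reading, so that pH cannot distort reporter brightness.
4. Retest low but detectable producers every half unit from pH 6 to 9 before eliminating them, since peaks can be narrow. Extend the series if an end wins, and compare two buffers at one pH to catch buffer effects.
5. Express each enzyme's highest blank-corrected reading as a fraction of T7's highest, which gives each its best conditions.
6. Select the final three by purified mass of the 300-nucleotide RNA times its intact proportion on a denaturing gel, because only complete molecules are useful.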